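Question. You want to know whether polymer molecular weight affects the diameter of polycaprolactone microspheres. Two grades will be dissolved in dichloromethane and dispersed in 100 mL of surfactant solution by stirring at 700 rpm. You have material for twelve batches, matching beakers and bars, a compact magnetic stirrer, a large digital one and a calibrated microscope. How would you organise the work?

Model answer. The work may be divided between instruments, so a grade's replicates could all inherit one instrument's peculiarities. Whatever stays constant during repetition contributes nothing to the error bars, although it may move the result considerably. In brain imaging, a noise-removal program that starts randomly gives different answers on different runs, yet resampling the participants from a single run shows none of that spread.

Giving each grade its own stirrer would likewise conceal variation between machines. Any offset, in either direction, would be credited to molecular weight or would mask its influence.

With PEG-PLGA particles, limited evidence shows that two models at the same rpm can give mean diameters about a third apart, possibly through motor behaviour or magnetic coupling. For polycaprolactone this is a suspicion, but matching settings, close replicates and estimates of the speed error required cannot dismiss it.

I would preferably use one stirrer throughout. If both were needed, I would make three independent batches of each grade on each, and fit log(mean diameter) = grade + stirrer + interaction, with batches as replicates. I would check that the grade effect appears on both machines, and report it separately if its size differs.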